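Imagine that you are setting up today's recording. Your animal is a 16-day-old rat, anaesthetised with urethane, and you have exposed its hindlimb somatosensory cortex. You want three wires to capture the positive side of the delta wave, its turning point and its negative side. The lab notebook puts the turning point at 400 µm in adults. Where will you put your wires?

Many of you will say a little shallower, because the brain is smaller. In fact, you must go about twice as deep. Try roughly 200 µm for the positive wave, 850 µm for the minimum and 1,500–1,600 µm for the negative wave. Those outer depths are anatomical estimates.

Why so deep? The layers already have nearly their adult thickness, but the strong middle-layer sinks have yet to develop. Layer VI drives the wave, and passive return currents make the upper layers positive. So the sign changes gradually at about 750–900 µm, in layers IV–V. Your wire at 400 µm would simply be positive, and a wire at 1,000 µm, aimed at the adult layer V peak, might be nearly flat.

Before you fix the spacing, run a linear probe through the cortex in several pups, with a neck reference. Calculate mean squared voltage at 0.5–3 Hz against depth from the pia, verify opposite signs around the trough, and take the median trough depth. Expect weak signals and a broad minimum. These figures rest on limited evidence from one area under urethane, so measure again if your preparation changes.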